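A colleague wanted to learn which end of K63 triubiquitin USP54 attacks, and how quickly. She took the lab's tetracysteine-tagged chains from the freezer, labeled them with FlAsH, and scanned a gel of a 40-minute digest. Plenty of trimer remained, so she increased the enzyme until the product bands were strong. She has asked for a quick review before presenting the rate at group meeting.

Gels like these arise when the reporter slows the reaction it reports. FlAsH impairs USP54, so cleavage reads low, and extra enzyme merely disguises the problem. She should withhold this rate, for which no correction is established, and rebuild the chains with TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin. She should choose the enzyme concentration using unlabeled trimer, then confirm by Coomassie that labeled and unlabeled chains disappear equally fast under identical conditions. Only then should she repeat the measurement.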